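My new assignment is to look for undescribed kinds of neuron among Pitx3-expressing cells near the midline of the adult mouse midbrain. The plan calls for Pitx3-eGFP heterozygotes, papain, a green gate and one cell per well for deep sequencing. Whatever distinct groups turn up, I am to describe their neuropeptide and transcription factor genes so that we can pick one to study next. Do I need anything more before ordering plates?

The thing I remember about this line is that green does not guarantee dopaminergic. Dat-low cells, which have little dopamine transporter, can fill more than half the sequenced wells, while tissue estimates are nearer a tenth. Around half of those wells would lack dopamine markers. That would matter if I were merging everything into a dopamine profile or treating well counts as the makeup of the midbrain.

But my job is to describe whichever groups turn up, and each cell keeps its own transcriptome. A Th-negative group is a legitimate find. Requiring a Dat-Cre reporter too would actually work against me by excluding Dat-low groups that I might want to follow up.

I will do the usual quality filtering, remove doublets, cluster the cells and name each group by what it expresses. The write-up won't call a group common because it fills many wells, or absent because I failed to catch it.

I am keeping the green gate as planned and ordering the plates.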